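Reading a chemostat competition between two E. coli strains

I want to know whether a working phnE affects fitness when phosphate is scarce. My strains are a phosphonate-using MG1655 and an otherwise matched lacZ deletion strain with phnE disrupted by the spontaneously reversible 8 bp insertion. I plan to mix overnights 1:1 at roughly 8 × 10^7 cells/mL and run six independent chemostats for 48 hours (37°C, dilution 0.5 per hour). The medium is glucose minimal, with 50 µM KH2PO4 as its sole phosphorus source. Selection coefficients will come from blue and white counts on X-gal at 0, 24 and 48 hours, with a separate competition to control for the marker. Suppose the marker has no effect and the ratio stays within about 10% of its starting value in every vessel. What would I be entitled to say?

Let's follow a cell from the overnight to the plate. We count its colour, but we care about its phnE, so the first place we could lose track is reversion: a white cell drops the insertion and stays white. To hide a real difference, revertants would have to become a substantial share of the white population. Our run is 24 volume changes, or about 35 generations. Even at a generous rate of one in ten thousand per generation, we'd accumulate only about 0.35%. There is no phosphonate in the feed to enrich them strongly, and an advantage large enough to sweep them up would also move the blue-to-white ratio. So colour should track genotype well.

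Now let's follow the phosphorus, in case it never becomes scarce. The feed supplies about 1.5 mg per litre, enough for very roughly 1 to 3 × 10^8 cells per mL. We start close to that, so with glucose in the usual excess, the cells should draw phosphate down within a few hours, including any carried over from the overnights. Most of the run is then phosphate limited, when the Pho regulon, which includes the phn operon, should be induced.

Finally, we turn colonies into a number. A 10% change in ratio is about 0.1 in natural log units, which over 48 hours gives roughly 0.002 per hour, or 0.003 per generation. A 1% difference per generation would shift the ratio by about 40%, so we would have seen it.

We can say that a working phnE has no detectable cost or benefit in these phosphate-limited chemostats, with any effect smaller than roughly 0.3% per generation, subject to counting precision. That applies with orthophosphate as the only phosphorus source at a dilution rate of 0.5 per hour. It leaves open what happens with phosphonates present, at slower growth or during prolonged starvation.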